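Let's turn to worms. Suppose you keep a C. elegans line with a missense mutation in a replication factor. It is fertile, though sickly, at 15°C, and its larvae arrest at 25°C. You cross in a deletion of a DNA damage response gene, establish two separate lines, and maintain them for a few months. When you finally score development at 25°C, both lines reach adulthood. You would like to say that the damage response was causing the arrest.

Before you say it, ask how much replication factor those worms contain. Heat-sensitive proteins are often unstable, and an animal that gets its protein back has much less of a problem to overcome.

"But I have two lines," you say. Yes, and for months you selected the best breeders in each, while faulty replication may have supplied new mutations. Both could have found the same escape. We don't know how often that happens, so test your own animals.

Shift synchronized larvae of the wild type, the single mutant and both scored lines to 25°C. Wait until the single mutant's protein has fallen, collect them at matching stages, and run a western with a loading control.

Has the band returned? Then these lines cannot tell you how worms tolerate its absence. Outcross, restore the deleted gene and sequence the allele to learn whether the deletion or another change is responsible. Is it still faint? That is encouraging, but do those tests anyway, and knock out a second pathway member, because a western cannot see a bypass mutation.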